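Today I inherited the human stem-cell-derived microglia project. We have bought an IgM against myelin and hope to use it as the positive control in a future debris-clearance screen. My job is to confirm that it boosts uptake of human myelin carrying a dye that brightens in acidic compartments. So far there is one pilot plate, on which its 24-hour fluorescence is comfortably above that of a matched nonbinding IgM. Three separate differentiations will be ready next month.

First, I must add wells containing cells, myelin and vehicle to every plate. Without them, I cannot tell whether our reagent raised uptake or the nonbinding IgM lowered it. Either would produce that pilot, and I could end up with a positive control that stimulates nothing.

Such suppression can occur in mouse microglia, although the evidence is narrow and may not extend to human cells. I will measure it here instead of borrowing a correction factor.

Each differentiation gets vehicle (V) alongside the purchased IgM (T) and nonbinding IgM (C), both at 20 and 80 µg/mL in matched, preservative-free buffer. I will include 0.5% serum without heat inactivation, since enhancement may need complement.

From background-subtracted signals, I will work out T/V, C/V and T/C per differentiation and dose, then build confidence intervals from the log ratios and transform back. The reagent qualifies as a stimulator only if the whole T/V interval exceeds 1. Specificity requires the same of T/C. I will record C/V too, and bring in another irrelevant IgM if it strays from 1.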